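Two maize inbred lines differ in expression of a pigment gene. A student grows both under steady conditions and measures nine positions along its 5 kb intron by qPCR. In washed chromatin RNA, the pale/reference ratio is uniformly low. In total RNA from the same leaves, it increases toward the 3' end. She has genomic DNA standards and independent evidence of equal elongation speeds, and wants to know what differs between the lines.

1. Why might the usual reading, initiation alone, fail?

Slowly degraded lariats may remain on chromatin and mask splicing's slope. Initiation alone would leave both ratios flat.

2. Is splicing faster?

Check the reference's calibrated total profile. Assuming unchanged lariat decay, an upward slope supports faster splicing, and a downward slope supports slower splicing.

3. What should she fit?

She should fit both ratios with signal = initiation × (remaining intron length/elongation speed + splicing time + f × position/lariat decay speed). The retained fraction f equals 1 for total RNA. Its fitted chromatin value provides only indirect evidence of retention.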